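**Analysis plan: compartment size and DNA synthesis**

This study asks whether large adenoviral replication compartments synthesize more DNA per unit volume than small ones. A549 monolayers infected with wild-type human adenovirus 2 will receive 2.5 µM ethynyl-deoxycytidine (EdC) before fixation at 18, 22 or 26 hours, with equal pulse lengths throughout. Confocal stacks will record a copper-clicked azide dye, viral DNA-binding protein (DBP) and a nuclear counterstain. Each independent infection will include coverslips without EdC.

The host line is A549, which supports EdC labeling of adenoviral DNA. This matters because compartments in HEK293 and HER911 cells stay near background with EdC even as the virus replicates, and work in those lines calls for vinyl-deoxyuridine with an acridine orange–tetrazine probe. That concern does not apply here, and EdC intensity will be read in the standard way as a relative measure of synthesis during the pulse.

Compartments will be segmented on DBP alone, so that selection is independent of the outcome. For each infection and time point, background will be the median click intensity of compartments on the identically stained coverslips without EdC. We will subtract this value from each compartment's mean intensity. Dim compartments will stay in the dataset, and acquisition settings will be held constant and below saturation.

Corrected mean intensity will be regressed on log compartment volume, with fixation time as a fixed effect and random effects for infection and for nucleus within infection. We will report the slope and its 95% confidence interval.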